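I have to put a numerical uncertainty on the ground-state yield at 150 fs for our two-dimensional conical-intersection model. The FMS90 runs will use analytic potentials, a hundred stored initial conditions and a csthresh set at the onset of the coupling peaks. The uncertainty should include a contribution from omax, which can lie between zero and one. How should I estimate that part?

Electronic-structure noise would normally be the first suspect, but analytic potentials leave none to worry about.

The awkward thing is that I'd be sweeping a parameter that says both "at least this similar" and "at most this similar". With a double role like that, the ends of the scale are places where one condition rejects nearly everything. A full sweep would measure how badly I can break the method.

Near 0.9 I'd lose children for differing from their parents, and near 0.1 for resembling functions already in the basis. Both losses can delay transfer and depress the yield. Averaging over the sweep would drag my estimate down, and its spread would make an inflated, lopsided error bar.

Since omax is the required parent-child overlap at spawning and also the permitted overlap with existing functions after back-propagation, there is no limit to extrapolate towards. I'll use the empirically sound interval, running the same hundred conditions at 0.4, 0.5 and 0.6. I'll quote the yield at 0.5 and give the variation across those three as its sensitivity to omax. If they differ appreciably, I'll count accepted spawns and identify the test responsible before quoting anything.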